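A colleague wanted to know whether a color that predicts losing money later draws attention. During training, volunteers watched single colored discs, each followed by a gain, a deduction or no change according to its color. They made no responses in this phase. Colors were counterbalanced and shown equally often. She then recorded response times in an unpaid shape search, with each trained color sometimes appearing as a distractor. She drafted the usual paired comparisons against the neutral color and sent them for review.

Her analysis can go ahead. The thing to check in such designs is whether finding the loss color improves a person's payoff. That happens when a miss costs more than a correct response. Expected payoff if correct minus expected payoff if missed is then positive, and apparent capture by loss may reflect relative reward. Testing a color that is costly to attend to would call for probabilistic losses on correct responses, zero for misses, equated correct counts and a check for withholding.

Here, however, volunteers only watched. Nothing they did could reduce a deduction, so there was no saving to reinforce. There were also no responses to withhold, and equal presentations already gave each color equal pairings. Her question concerns a color that predicts loss, which is what she trained.

She should compute each person's mean correct response time by distractor condition, compare gain and loss with the trained neutral color, and compare them directly with each other. Reliable slowing for loss over neutral can be read as capture by a loss-predicting color.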